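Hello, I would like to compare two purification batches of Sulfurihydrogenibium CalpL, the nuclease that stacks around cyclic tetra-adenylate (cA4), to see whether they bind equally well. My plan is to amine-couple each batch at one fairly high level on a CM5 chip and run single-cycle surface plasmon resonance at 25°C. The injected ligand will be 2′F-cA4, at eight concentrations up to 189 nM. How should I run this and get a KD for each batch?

Your design is fine. Heavy coupling is a problem with native cA4, because neighbouring CalpL molecules assemble and cut it, making binding look about 50-fold weaker. You are injecting 2′F-cA4, which lacks the 2′-hydroxyl needed for cleavage and gives the same KD regardless of CalpL density.

Use one well-loaded surface per batch. Inject your concentrations in threefold steps at 30 μl/min, with 120 s association and 600 s dissociation. Double-reference the curves, fit a 1:1 model, and compare the two 2′F-cA4 KDs directly.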